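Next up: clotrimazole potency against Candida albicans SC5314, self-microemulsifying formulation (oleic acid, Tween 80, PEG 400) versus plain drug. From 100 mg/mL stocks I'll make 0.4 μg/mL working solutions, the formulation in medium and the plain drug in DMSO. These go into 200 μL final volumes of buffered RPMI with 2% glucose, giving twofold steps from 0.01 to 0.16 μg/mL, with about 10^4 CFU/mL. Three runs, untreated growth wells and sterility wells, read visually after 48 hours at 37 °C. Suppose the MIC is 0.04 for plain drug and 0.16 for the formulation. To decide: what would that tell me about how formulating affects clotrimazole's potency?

A broth MIC reports growth inhibition by everything in the well, and each working solution brings its solvent along with the drug. Reaching 0.16 μg/mL from 0.4 μg/mL takes 80 μL of the 200 μL total. With the plain drug in neat DMSO, the wells at 0.01, 0.02, 0.04, 0.08 and 0.16 μg/mL therefore contain 2.5, 5, 10, 20 and 40% DMSO.

Could the vehicles be inhibiting the yeast? The formulation is diluted about 600,000-fold from stock, leaving roughly two parts per million of carrier in the top well, far too little to matter. DMSO is another story. A few percent slows Candida, and around 10% can largely or completely stop growth. My plain-drug MIC falls at exactly that level. Only that arm has DMSO, and the untreated growth wells would not reveal its effect.

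So 0.04 versus 0.16 would not tell me that formulating costs fourfold in potency. The plain-drug endpoint could be mostly solvent toxicity, and three runs would simply repeat the bias. The formulation's MIC would stand, but without a valid comparator.

I'll instead prepare each plain-drug step at 100 times its final concentration in DMSO and dilute into medium, giving 1% DMSO throughout, matched in the formulation arm. I'll add DMSO-only and blank-formulation wells, and extend both series to about 1 μg/mL, since the plain-drug MIC may rise once the excess solvent is gone.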